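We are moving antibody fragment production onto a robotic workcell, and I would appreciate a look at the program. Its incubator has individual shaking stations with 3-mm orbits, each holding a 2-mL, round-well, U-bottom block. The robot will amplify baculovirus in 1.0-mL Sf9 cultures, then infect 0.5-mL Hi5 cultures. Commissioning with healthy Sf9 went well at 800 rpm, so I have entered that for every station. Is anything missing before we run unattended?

Program every station for 1,200 rpm, including those that only amplify virus. At 800 rpm, expect Hi5 and infection-swollen Sf9 to settle and perform erratically, because both are larger than your commissioning cells. Support for the exact speed is limited, so repeat commissioning with both at their intended volumes. Have the robot sample the upper liquid immediately after stopping, mix, and sample again. A higher second cell count reveals settling. Begin unattended runs once the counts match, viability holds and the seals remain dry.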